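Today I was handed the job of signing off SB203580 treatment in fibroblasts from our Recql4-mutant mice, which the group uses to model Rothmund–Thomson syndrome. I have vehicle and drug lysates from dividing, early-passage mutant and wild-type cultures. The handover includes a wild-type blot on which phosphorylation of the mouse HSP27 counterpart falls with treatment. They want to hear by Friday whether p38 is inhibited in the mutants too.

I can't let wild-type cells validate that marker for mutants. In human Rothmund–Thomson fibroblasts, phospho-HSP27 can hold steady despite blocked p38, and other kinases can phosphorylate the site. That evidence is slim and isn't firmly tied to RECQL4, so mice could go either way.

I'll probe total MK2, since p38 acts on it directly. I need a vehicle doublet whose upper band collapses with phosphatase, ruling out an isoform. If the drug removes that band and keeps the lower, I'll sign off. I'll trust HSP27 only if it follows along.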